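A hasty reader, seeing a normal band for the subunit MT-CO2, would call respiratory complex IV healthy. Yet in cells with faulty mitochondrial ribosomes, this subunit can persist, possibly because it is long-lived, while enzyme activity falls.

Similarly, the actin cones that separate bundled fruit fly sperm can travel normally without wrapping each sperm in membrane. Both observations cover only part of what success requires.

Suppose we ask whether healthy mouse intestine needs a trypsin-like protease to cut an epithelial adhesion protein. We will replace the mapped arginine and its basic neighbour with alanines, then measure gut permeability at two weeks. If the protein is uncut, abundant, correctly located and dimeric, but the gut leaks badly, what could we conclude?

Blaming the missing cut assumes that a normal-looking protein otherwise works. But a component can meet early requirements and fail a later one. Abundance, location and dimerization, like the band and the cones, stop short of the job itself. We might therefore declare cleavage essential when we had simply broken the protein.

This double substitution can indeed resemble a null, possibly through structural damage, possibly through fuller blockade of necessary cutting. Change only the mapped P1 arginine, just before the cut, to glutamine, which alone blocks most cleavage. Compare homozygotes with wild-type, substrate-null and protease-null mice for survival, histology and permeability. Resemblance to the substrate null leaves the question open, whereas resemblance to the protease null suggests that cleavage is needed.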